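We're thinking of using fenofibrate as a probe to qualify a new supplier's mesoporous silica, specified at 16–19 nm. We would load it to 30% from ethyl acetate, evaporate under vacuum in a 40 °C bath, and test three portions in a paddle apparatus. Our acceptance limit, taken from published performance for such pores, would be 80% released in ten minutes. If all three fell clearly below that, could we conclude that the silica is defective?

Your test judges a raw material through a product that you make yourself, by concentrating a solution onto it. Such a test also measures the making. If the solution is cool enough to saturate before adsorption is finished, some solute can end up as crystals however good the support is.

Fenofibrate evaporated at 40 °C under vacuum does retain crystals and release more slowly, probably for this reason. The shortfall can be around twenty percentage points, enough to fail a sound lot, and all three portions would share it. So that result would not establish a defect.

Give the silica a fair test by loading it at the solvent's atmospheric boiling point. For 5.6 g of silica, use 2.4 g of drug in 100 mL of ethyl acetate, and boil at 77 °C with the apparatus vented until no liquid can be seen. Reserve vacuum for the last 30 minutes of drying, below 10 mbar. Process a trusted silica identically, and question the supplier only if that passes while theirs fails.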